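A urine analyst naturally assumes that dividing by osmolality, the total concentration of dissolved particles, removes the effect of drinking. Some signals, however, don't dilute with the urine. When water lowers osmolality, these appear to rise although they haven't changed.

An immunologist likewise treats normal B cells as a fixed benchmark for mutant cells in the same mouse. But strong mutants can slow their neighbors' division, possibly by taking their T cell help, so the gap exaggerates the mutants' gain. Both workers credit the subject with a change in the yardstick.

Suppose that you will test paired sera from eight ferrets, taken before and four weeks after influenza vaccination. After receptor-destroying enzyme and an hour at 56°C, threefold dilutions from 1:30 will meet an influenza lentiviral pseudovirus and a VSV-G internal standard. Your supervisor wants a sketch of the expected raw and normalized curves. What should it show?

This yardstick is also exposed to the variable being studied, so match the parts before drawing it level.

| Part | Urine | B cells | Your assay |
|---|---|---|---|
| Subject | Metabolite | Mutant cells | Influenza signal |
| Yardstick | Osmolality | Normal cells | VSV-G signal |
| What can lower it | Drinking | Competition | Serum |
| False impression | More metabolite | Larger mutant gain | More surviving target |

The table gives the direction of error, which is toward weaker neutralization. Whether the standard actually falls is a separate, empirical matter: ferret sera can neutralize VSV-G despite enzyme and heat, without any VSV exposure. Its curve may therefore sag in concentrated serum and recover on dilution, lifting the normalized curve wherever it sags. Evidence is limited, and the depth, frequency and cause are unknown.

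Make the sketch provisional until you have piloted several serum pairs across the whole series. Include RdPro, the preferred starting envelope for ferrets, although either suits mice. For each virus, calculate 100 × (signal with serum − background) / (signal without serum − background). Accept a control only if it stays near 100% with no dose-dependent trend.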